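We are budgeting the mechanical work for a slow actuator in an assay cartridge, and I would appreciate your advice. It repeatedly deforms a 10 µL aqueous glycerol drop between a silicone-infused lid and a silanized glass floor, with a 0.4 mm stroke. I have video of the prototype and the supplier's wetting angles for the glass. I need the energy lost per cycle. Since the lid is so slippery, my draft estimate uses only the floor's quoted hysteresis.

Replace the quoted angles with measurements from the assembled cartridge. Lid oil can coat the drop and form a pinning ridge on the floor, roughly doubling its angle range. The floor then stays nearly pinned and changes angle continuously, while the lid does almost all the sliding. A model in which the floor slides between two fixed angles describes the wrong motion.

From the video, obtain the floor's contact radius R, angle θ and signed principal curvature radii on both strokes. Measure the tension γ of an oil-cloaked pendant drop. At each gap, calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂). The area enclosed by the force–gap loop is your energy loss. Do not simply double your estimate, because angle range alone does not set that area.

Verify the loop with a force sensor, keeping the lid uppermost, since that orientation tends to increase force hysteresis. Evidence across coatings is thin, so also compare a sessile drop's advancing and receding angles on your floor before and after oil exposure.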